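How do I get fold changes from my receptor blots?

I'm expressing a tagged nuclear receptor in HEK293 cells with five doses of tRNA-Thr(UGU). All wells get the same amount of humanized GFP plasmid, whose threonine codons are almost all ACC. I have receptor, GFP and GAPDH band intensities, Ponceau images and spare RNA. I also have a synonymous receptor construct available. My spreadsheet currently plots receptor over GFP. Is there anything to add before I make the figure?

Change the denominator first, because your GFP will probably rise with this tRNA. ACC is conventionally assigned to another tRNA, but optimized GFP still responds to tRNA-Thr(UGU) in HEK293 cells, where all threonine tRNAs are scarce. Your plot would understate the receptor's response by whatever factor GFP gains, and matching gains would give you a horizontal line.

Here is how I would proceed.

1. Quantify the Ponceau lanes. Calculate fold change as (receptor/Ponceau at a given dose) divided by (receptor/Ponceau without added tRNA). GAPDH also works if it holds steady against Ponceau.
2. Give GFP its own panel using that formula. It qualifies as a normalizer only if it is unchanged across doses. Otherwise, label your existing plot as relative responsiveness.
3. Average separate transfections, since Ponceau cannot tell you how much DNA got in. Assay plasmid uptake if you suspect a systematic difference.
4. Repeat the doses on GFP without the receptor, which might itself influence GFP. Try unrelated tRNAs for specificity, testing each singly so that the tRNA genes do not compete for expression.
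5. Check where your tRNA ranks by measured abundance in your cells, as gene counts are unreliable. Tally all four threonine codons in each construct and regard any of them as possibly responsive.
6. Use the spare RNA to measure both transcripts against an endogenous reference, then work out protein per mRNA. This separates having more message from getting more protein out of each message. Polysome profiles can strengthen a claim about translation.
7. Run the synonymous receptor and compare the sizes of the two responses. Don't assume it will be a negative control.

The evidence for the GFP effect is limited to this tRNA and cell line, and scarcity alone does not predict it. Your GFP-only series will tell you how large it is in your hands.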